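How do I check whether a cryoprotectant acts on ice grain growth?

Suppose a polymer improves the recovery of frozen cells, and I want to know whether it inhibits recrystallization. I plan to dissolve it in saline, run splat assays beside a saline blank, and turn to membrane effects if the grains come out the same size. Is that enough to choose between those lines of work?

Matching grains could make you discard a real inhibitor, because your droplets would lack the cells it is used with. Sodium hyaluronate of about 136 kDa has no obvious effect alone. Neither do 8% sheep red cells. Together they make grains around 40% smaller. That is the pairing for which the effect is established, so test your own directly.

Prepare saline, polymer in saline, cells in saline, and polymer with cells. Use the dose and cell density you actually freeze, with three or more independent replicates. Splat, hold at −8 °C for 20 minutes, and average the ten largest grains per field. Judge polymer against saline, and polymer with cells against cells in saline. Also confirm that a known inhibitor registers in both backgrounds, since cells could hide a difference.

If grains are smaller only or mostly with cells, inhibition remains a candidate, though this doesn't show that it improves survival. Keep cells in your later assays. If both pairs show equal inhibition, carry on without cells. If neither does and the controls work, go on to your membrane experiments.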